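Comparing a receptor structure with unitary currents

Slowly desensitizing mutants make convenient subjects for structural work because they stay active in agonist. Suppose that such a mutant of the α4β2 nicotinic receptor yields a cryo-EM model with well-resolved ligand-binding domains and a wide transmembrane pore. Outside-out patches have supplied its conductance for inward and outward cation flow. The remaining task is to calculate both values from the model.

Give the protein about a microsecond to relax, free of voltage and backbone restraints, before fixing its shape for the calculation. A wide pore does not guarantee wide extracellular access. Immobilizing the deposited model can trap narrow passages between subunits, lowering inward conductance severalfold while outward conductance looks correct.

Release the backbone gradually and run about four replicates, securing the agonist with 0.25 kcal/mol/Å² distance restraints. Wait for domain RMSDs, pore hydration and passage radii to become steady, which may consume half the run or more. Then commit to at least two later conformations with water-filled pores and representative passages, rejecting any that have collapsed.

Anchor each backbone to its selected conformation at 5 kcal/mol/Å². Simulate 0, ±100 and ±250 mV, each at least in triplicate for 150 ns, with a field of voltage divided by box height. Net charge moved per unit time gives the current. Fit the two directions independently.

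Some rectification may survive, and outward values may become too high. Because generality across receptors is unestablished, calculate the deposited model's conductances too and compare both sets with the patches.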